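This guidance is for directed GAL4 yeast two-hybrid tests, especially domain mapping, where negative results shape the conclusion. Testing only a few colonies can make a real interaction look absent. With Drosophila BEAF-32B as bait and Pbro as prey under combined histidine and adenine selection, only about one co-transformant colony in ten or twenty activates the reporters, although the proteins bind outside yeast. Even with a Pbro fragment that pulls down strongly, expect at most about one in five.

If a fraction p of colonies responds, the chance that n independent colonies all fail is (1 − p)^n. Six colonies therefore miss the interaction about half the time at p = 0.10 and three quarters of the time at p = 0.05. At the lower rate, a 95% chance of seeing any responder takes 59 colonies.

Why so few respond is unknown. Binding may be weak or need an unusual conformation. Alternatively, colonies may differ in plasmid copy number or fusion-protein level, with only high expressers passing selection.

Before trusting a negative, patch about 100 separate colonies of your pair, and equal numbers of both empty-vector controls, onto reporter plates. Look for a minority that responds above background by Fisher's exact test, and test more colonies if a small excess falls short of significance. Keep colonies separate, since pooling loses the fraction.

If you find such a minority, the first thing to try is scoring the responding fraction for every construct in the series. One way is to transfer 50–100 colonies per plasmid pair from medium lacking tryptophan and leucine to medium that also lacks histidine and adenine and contains X-α-Gal. Count those that both grow and turn blue. Confirm rare positives with an independent transformation and another method, such as a pull-down of bacterially expressed proteins, and do not read the fraction as an affinity. Report zero responders as "not detected", with a 95% upper bound of roughly 3/n for samples this large.

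The low fractions are established for this one protein pair and its fragments in the pOBD2 and pOAD vectors. With other proteins, vectors, strains, bait orientations or milder selection, still treat a handful of negative colonies as inconclusive, but run the check on the parent pair before scaling up a whole series.

A few colonies suffice for a positive call when nearly all respond and the controls are clean. By default, accept such positives, and test about 100 colonies individually before relying on any negative that matters.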